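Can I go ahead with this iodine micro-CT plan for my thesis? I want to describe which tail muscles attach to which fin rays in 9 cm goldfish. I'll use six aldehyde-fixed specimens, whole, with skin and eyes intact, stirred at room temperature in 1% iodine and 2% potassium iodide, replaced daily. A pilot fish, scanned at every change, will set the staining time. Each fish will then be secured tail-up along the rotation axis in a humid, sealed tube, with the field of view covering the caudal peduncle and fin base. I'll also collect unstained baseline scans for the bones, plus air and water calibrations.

Iodine and iodide draw water from tissue as well as staining it, and severe shrinkage could pull a small muscle away from its insertion. Your 2% potassium iodide is about 120 mM, however, which is not strongly hypertonic, and the tissue is already fixed. Some shrinkage is still likely. It would bias muscle volumes, but it is unlikely to change which ray a muscle reaches, and slight gaps between muscles can make them easier to trace.

The solution can also turn acidic during a long soak and take mineral from thin fin rays. Daily replacement limits that buildup, and the unstained scans record the bones before any exposure. Those scans also help where iodine makes muscle as bright as bone. Intact skin and scales slow penetration, but the peduncle is thin, and the pilot will show when it has stained through. Whether the trunk is fully stained or the eyes distort does not matter, since both lie outside your field of view. Stirring might fray the fin tips, but the muscles insert near the ray bases.

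In the scanner, a thin tail could dry and move, which the sealed, humid tube and secure mounting address. Standing the fish tail-up drains free stain away from the region of interest and keeps the dense trunk out of the beam path. Fine tendons may stain less strongly than muscle, but the daily pilot scans already let you choose the time at which the insertions are clearest.

Go ahead as planned. The likely side effects alter dimensions, while your thesis question concerns connections.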